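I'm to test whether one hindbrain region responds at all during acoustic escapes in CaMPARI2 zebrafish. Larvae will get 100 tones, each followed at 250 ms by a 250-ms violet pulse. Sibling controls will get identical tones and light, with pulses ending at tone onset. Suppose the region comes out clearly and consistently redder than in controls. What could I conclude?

Larvae can see the flashes, but both groups get them, so light exposure alone wouldn't explain the difference.

I do notice a brief recording window close behind a brief event. A reporter that lags can be caught before it is ready, making real activity look absent. CaMPARI2 can behave this way, probably through calcium buildup and slow switching: onsets of 500-750 ms can label more strongly and evenly than 250 ms. Labs' results are mixed, so I'd check timing before interpreting a blank region.

But my supposed result is positive, and my question is yes or no. Losing signal would only have made that result harder to obtain. I'll run the plan as written and, given that outcome, report that the region responds during these trials.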